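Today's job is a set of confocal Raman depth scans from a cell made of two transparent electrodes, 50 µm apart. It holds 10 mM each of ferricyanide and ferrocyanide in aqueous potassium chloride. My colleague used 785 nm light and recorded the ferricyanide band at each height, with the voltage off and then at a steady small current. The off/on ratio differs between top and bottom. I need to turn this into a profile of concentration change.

The filling is a dilute, isotropic solution that barely absorbs at 785 nm. Off/on ratios become misleading when switching changes the refractive index, as in a liquid crystal, because the focus then shifts differently at each depth. That would call for normalising to a polarisation-insensitive band.

Here, interconverting millimolar ions leaves the index practically unchanged. Any signal loss with depth is the same in both states and cancels. I will subtract baselines, integrate the band and use c_on/c_off = I_on/I_off at each height, with error bars from repeat scans.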